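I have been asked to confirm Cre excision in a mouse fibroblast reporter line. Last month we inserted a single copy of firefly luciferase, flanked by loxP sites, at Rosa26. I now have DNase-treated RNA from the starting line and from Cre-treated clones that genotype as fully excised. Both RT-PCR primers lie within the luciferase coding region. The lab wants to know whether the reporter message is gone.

Could anything left in these cells carry both primer sites? With a native mammalian gene, I would look for retrocopies first. Those arise when a spliced mRNA is reinserted into the genome, and an inherited copy that is still transcribed can give a normal-sized band after its parent has been deleted.

My target, though, is a firefly gene that entered this line once, last month. Mice have no ancestral copies of it, and Cre removes the only sequence my primers were designed to recognize. I have no reason to hunt for copies or devise a distinguishing digest, so the ordinary assay will do.

I will reverse-transcribe equal amounts of RNA and amplify the starting line beside the excised clones, with water and no-RT controls. A housekeeping transcript will show that each cDNA is usable. I expect a luciferase band from the starting line and empty lanes from the clones. If that is what I see, and the controls behave, I will report that intact reporter message is undetectable.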